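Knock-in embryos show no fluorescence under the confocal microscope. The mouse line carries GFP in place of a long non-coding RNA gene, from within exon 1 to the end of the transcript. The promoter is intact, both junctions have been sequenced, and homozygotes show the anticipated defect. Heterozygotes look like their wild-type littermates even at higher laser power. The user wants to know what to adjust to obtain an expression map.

Check the allele before adjusting the microscope further. Correct junctions and a phenotype do not show that GFP is made. With lacZ at Hotair, a near-total replacement from exon 1 disrupts the gene but fails to report, while one beginning in exon 2 tracks the RNA. GFP likewise depends on a productive transcript. Direct evidence is limited to that locus, and exon 1 reporters often work, so test the explanation.

1. Map the breakpoints and establish whether this exact allele has ever reported expression.

2. Image about five heterozygotes beside wild-type littermates and a proven GFP line. If the proven line is dark, correct the preparation or optics.

3. Assay the endogenous RNA in wild types of the same stage. If it is absent, try other ages or inducing conditions.

4. If the RNA is present and the control fluoresces, suspect the allele. Retain it for phenotyping and map expression by in situ hybridization.

For live imaging, make and validate an exon 2 allele that preserves the first exon and intron, giving GFP its own start codon and Kozak consensus. Its residual RNA may function, so do not assume that it is a null.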